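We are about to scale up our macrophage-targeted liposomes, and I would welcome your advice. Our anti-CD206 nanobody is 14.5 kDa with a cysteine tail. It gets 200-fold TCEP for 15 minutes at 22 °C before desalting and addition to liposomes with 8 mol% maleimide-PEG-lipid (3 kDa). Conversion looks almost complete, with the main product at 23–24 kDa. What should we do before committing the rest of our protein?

Hold off on scaling up, because a gain of about 9 kDa, divided by 3 kDa per lipid, suggests three anchors. One anchor would put you near 17.5 kDa. Your TCEP step has probably opened the core disulfide, which burial does not always protect.

1. Keep the TCEP excess, but try 5 minutes at room temperature and 15 minutes on ice beside your current treatment. Spin-desalt straight away.
2. Compare your present liposomes with ones containing 4 mol% maleimide-PEG-lipid and 4 mol% methoxy-PEG-lipid. Going much lower sacrifices yield.
3. React at your production loading and pH 7.4 for 2 hours at room temperature, then overnight at 4 °C. Stop with 100 cysteines per maleimide.
4. Run undialyzed samples next to unmodified nanobody. Pick the condition where most protein is coupled and most conjugate sits near 17.5 kDa.
5. Confirm binding using cells with and without CD206, plus competition with free nanobody.

Nanobodies differ in disulfide stability, and extra anchors have not been shown to impair binding. The count remains an estimate without mass spectrometry.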